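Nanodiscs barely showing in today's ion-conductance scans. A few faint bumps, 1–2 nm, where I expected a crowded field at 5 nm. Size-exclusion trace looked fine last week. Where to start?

Start with the pipette, because my best bet is that the discs are there but unresolved. SICM lateral resolution is roughly three times the inner tip radius, so even a fine pipette blurs a 10 nm disc into a low bump. In a crowded field it never reaches the substrate between discs, and you see a nearly flat carpet with only 1–2 nm of relief. Compare the pipette resistance with your last good run, then try your finest fresh tip, pixels of 2–3 nm and a tenfold to hundredfold dilution to expose bare substrate.

Next is poor adsorption, especially with anionic lipids on mica. Cleave it fresh, deposit for 5–10 minutes in buffer containing 5–10 mM MgCl2, and rinse gently without letting it dry. Keep the magnesium in the imaging buffer too.

Surface charge can also shift apparent heights by nanometres when the discs and substrate differ, even in 150 mM salt. Rescan one area with the bias reversed. If the heights change, charge is contributing, but don't average them. The pipette rides lower over strongly charged surfaces, so anionic discs could read low at both polarities.

Degradation is less likely after a week at 4 °C, but moves up the list if the stock was frozen and thawed or met detergent. Repeat the size-exclusion run in that case, or if the other checks fail.

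The quickest way to separate these is tapping AFM in buffer on the same sample. A packed layer points to the SICM measurement, bare substrate to adsorption, and broad bilayer patches to fused discs. Without AFM, scan the dilution series alongside a buffer-only blank. Features that become clearer on dilution suggest crowding, while bumps that also appear on the blank aren't discs.

Even isolated discs will probably read below 5 nm by SICM, so use AFM if you need true heights, or negative-stain EM to confirm that they're intact.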